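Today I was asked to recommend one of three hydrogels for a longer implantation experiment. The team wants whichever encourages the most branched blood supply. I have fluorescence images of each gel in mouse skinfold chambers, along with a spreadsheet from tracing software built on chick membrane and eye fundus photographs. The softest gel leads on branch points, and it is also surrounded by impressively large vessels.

My ranking could be rewarding caliber. Such software can read one large vessel as a web and count a fork several times, even with believable lengths and overlays.

Before recommending anything, I will hand-mark junctions around each gel's widest vessels, keeping one capillary rule. Then I will magnify the tracing, looking for extra paths inside lumens and stacked markers, and calculate automated/manual counts for those same regions. If spurious junctions are plentiful or favor one gel, I will rank the gels from manual counts instead.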